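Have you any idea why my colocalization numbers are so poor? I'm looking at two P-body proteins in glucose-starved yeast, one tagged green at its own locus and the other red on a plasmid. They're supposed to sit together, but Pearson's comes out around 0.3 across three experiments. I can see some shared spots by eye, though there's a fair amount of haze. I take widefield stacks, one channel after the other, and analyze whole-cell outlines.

My best bet is the analysis. Whole-cell Pearson's on hazy widefield images is heavily influenced by diffuse signal and noise, while P-bodies occupy very few pixels, so 0.3 is compatible with real colocalization. Deconvolve or subtract local background, detect spots in each channel, and report the fraction with a partner within about 300 nm, in both directions. Compare that with randomized positions inside each cell.

Next comes movement, since P-bodies can shift between consecutive stacks. Take both colors at each plane, or fix for 10 to 15 minutes in 4% formaldehyde, checking that foci survive. Keep washes and mounting medium glucose-free, because P-bodies dissolve within minutes of refeeding.

The plasmid may also contribute, as variable copy number leaves some cells flooded with diffuse red. Tagging the genomic locus fixes that. Finally, check channel registration with multicolor beads, particularly in z.

Your existing overlays should separate these. Well-aligned spots implicate the metric, randomly displaced pairs suggest movement, a consistent offset means registration, and worse scores in the reddest cells point to expression. I'd reanalyze about 30 cells before collecting more.

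If it remains unclear, image one P-body protein carrying both colors to find the best score your setup can deliver.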